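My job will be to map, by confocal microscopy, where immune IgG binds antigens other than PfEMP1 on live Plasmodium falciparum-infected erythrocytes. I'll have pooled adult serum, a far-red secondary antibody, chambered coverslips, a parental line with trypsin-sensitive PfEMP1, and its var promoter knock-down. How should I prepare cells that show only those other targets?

Fixation artefacts would worry most microscopists, but these cells will be unfixed. What bothers me is relying on a silenced gene for a blank, because silencing is seldom total and traces can have visible consequences. I remember that bacteria with a supposedly repressed transposon enzyme can dwindle over passages, probably because stray expression damages their DNA.

My stray product would be PfEMP1, lit up by antibody. In flow cytometry it appears to explain half the knock-down's binding. For imaging I can only suspect the same, but I might map PfEMP1 patches under another name.

I'll compare knock-down cells after 0, 5 and 10 µg/mL TPCK-trypsin, for 15 minutes at 37 °C, with inhibitor and washing before staining. If I'm right, fluorescence should drop and level off. RIFINs reportedly tolerate these doses, though not 1 mg/mL, which I'll check by blotting. I'll then map cells treated at the plateau dose, or a matched SBP1 trafficking knockout if available.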